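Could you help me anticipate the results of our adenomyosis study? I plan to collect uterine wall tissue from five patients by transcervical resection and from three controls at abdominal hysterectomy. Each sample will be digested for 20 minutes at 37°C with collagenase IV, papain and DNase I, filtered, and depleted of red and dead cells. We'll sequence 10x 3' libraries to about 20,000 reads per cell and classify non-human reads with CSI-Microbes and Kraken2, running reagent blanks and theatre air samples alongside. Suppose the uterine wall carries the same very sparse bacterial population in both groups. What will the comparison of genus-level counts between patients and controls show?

Poly(A)-based 10x libraries capture bacterial RNA poorly, so a sparse population yields few reads, and anything picked up during collection can dominate. Your patient tissue passes through the cervix and vagina, which carry far more bacteria, while control tissue is removed abdominally.

Patients will therefore probably appear enriched for Lactobacillus, and perhaps Gardnerella or Prevotella, despite identical uterine populations, although counts may be too low for significance. Reagent contaminants such as Sphingomonas should affect both groups similarly if processed together, and your blanks help identify them. Neither blanks nor air samples capture cervical carryover. Sample both groups by the same route, ideally hysterectomy, and add cervical swabs.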